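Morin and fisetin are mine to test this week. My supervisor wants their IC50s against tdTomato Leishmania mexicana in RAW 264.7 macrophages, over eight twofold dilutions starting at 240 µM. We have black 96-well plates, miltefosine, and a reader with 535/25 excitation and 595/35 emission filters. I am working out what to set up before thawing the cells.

The decision that matters most is to take these IC50s from stained amastigote counts. Both compounds are flavonol aglycones. Although they fluoresce mainly green, they can add signal through our red filters at tens of micromolar, and washing and blank subtraction may not clear it. I would mistake that light for surviving parasites and could lose the whole curve.

1. I will follow an untreated infection over time to choose the endpoint. A 48-hour treatment is reasonable, but the signal can fade after the second day of infection.

2. I will infect and dose chamber slides together with the plates, including vehicle and miltefosine in both.

3. Uninfected macrophages will get every concentration and be washed and read. I will flag any dose that lifts their background beyond vehicle variation, or at which infected wells grow brighter with dose. Known thresholds rest on little evidence, so I need our own.

4. For unflagged doses, inhibition is 100 × (1 − treated signal/vehicle signal), after background correction. Unless those doses span 50%, I will report their inhibition without fitting a fluorescence IC50.

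5. I will fix the slides, apply Diff-Quik and count amastigotes in 200–500 macrophages per culture under oil immersion.

6. Each culture's infection index is its percentage of infected macrophages times the mean amastigotes in each infected one. I will convert this to inhibition with 100 × (1 − treated index/vehicle index) and obtain the IC50 by nonlinear regression.

7. Miltefosine should give similar answers both ways. That vouches for the reporter, though it cannot clear either flavonol.

8. I will measure macrophage CC50 over the same exposure and divide it by the IC50. A value around 1 or lower means host injury could explain the effect.

Subtracting dose-matched cell blanks might rescue some flagged readings, but I will believe that correction only if it agrees with my counts.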